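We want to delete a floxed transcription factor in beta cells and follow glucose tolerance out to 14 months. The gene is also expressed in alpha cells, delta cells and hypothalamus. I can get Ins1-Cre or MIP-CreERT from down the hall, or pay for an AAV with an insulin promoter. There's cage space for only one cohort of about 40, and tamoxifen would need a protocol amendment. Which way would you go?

I'd use Ins1-Cre, provided it's the Thorens knock-in. It recombines efficiently in beta cells, largely spares alpha cells, delta cells and brain, and needs no amendment. The catch is that deletion starts when embryonic insulin expression does, so a phenotype could reflect maturation as well as adult function.

I'd run 20 Cre-positive flox/flox mice against 20 flox/flox littermates, keeping Cre heterozygous and mixing genotypes within cages. Ten per sex per genotype will only resolve fairly large effects within each sex. Ask your neighbors for Cre-only glucose data, and if they have none, give eight places to that control.

Before filling the cages, confirm protein loss in islets and check hypothalamic recombination in a few spare mice. Test glucose tolerance at eight weeks and then every three months, using a six-hour fast and 2 g/kg glucose, with insulin at 0 and 15 minutes.

MIP-CreERT is worth the amendment if your question is specifically adult maintenance, or those first mice are already diabetic. It carries a growth hormone minigene that affects islets, so it needs tamoxifen-treated Cre-only controls. AAV also allows adult deletion, but transduction varies and undeleted cells may take over by 14 months, which is too risky for your only cohort.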